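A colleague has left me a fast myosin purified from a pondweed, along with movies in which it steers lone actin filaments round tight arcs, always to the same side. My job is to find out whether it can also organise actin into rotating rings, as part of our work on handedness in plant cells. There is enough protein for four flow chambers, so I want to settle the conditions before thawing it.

What would make me trust a negative? A heavily loaded chamber wouldn't. Long before the glass is full, extra actin delays and suppresses rings, apparently by reinforcing streams left by perfusion. I need just enough for filaments to begin moving together, so chamber one gets roughly 15 per µm². I'll divide tracer counts by area and labelled fraction to verify that, wash before supplying ATP, and film for twenty minutes, expecting mature rings around ten. This myosin's optimum is unknown, so the remaining chambers are for adjusting: downward for lasting streams, upward for solitary circling.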